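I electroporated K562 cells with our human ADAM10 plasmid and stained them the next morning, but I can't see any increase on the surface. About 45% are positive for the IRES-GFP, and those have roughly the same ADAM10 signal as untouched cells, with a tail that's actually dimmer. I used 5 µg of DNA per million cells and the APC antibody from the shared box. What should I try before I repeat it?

Restain at 48 and 72 hours if you still have the cells. ADAM10 needs TspanC8 tetraspanins to leave the ER, so my best bet is that the extra protein is still inside. If time doesn't help, cotransfect Tspan5, Tspan14 or Tspan15.

The quickest check is to compare surface and permeabilised staining in GFP positive and negative cells. Extra signal only after permeabilisation means retention. A blot with an antibody against the cytoplasmic tail also works, showing precursor near 90 kDa and mature protein near 65 kDa. Put GI254023X in the lysis buffer, because mature ADAM10 digests itself. If total protein hasn't risen, sequence the plasmid, since IRES-GFP can be expressed even when the insert is broken.

The dim tail is probably damaged cells or overcompensation. Add a viability dye and view the data uncompensated, as GFP should barely spill into APC. If the antibody is clone 11G2, apoptotic cells may stain weakly, probably because exposed phosphatidylserine draws its epitope too close to the membrane. That's uncertain in K562, so add annexin V in calcium-containing buffer and see whether excluding positive cells removes the tail. K562 cells already express ADAM10, so also confirm that the shared antibody is anti-human, stains well above isotype and is saturating, because too little could hide an increase.

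For the repeat, compare empty GFP vector, ADAM10 alone and ADAM10 plus tetraspanin at equal total DNA, dropping to about 2 µg per million if viability was poor. Read at 48 hours, looking particularly at the brightest GFP cells. If the endogenous signal still masks it, use ADAM10 knockout cells.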